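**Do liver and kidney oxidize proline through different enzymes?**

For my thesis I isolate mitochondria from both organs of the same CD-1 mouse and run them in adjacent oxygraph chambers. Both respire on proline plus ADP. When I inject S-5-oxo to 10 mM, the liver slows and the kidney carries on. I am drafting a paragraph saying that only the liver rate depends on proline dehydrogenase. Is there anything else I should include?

**Best answer**

That paragraph would mistake a limitation of the compound for a difference in pathway. Your traces are what one expects even when both organs use proline dehydrogenase. S-5-oxo works on mouse liver respiration and does next to nothing in kidney at this dose, whereas the older inhibitor tetrahydro-2-furoic acid (THFA) inhibits both. Your liver chamber shows that the reagent is good, but it cannot validate it for kidney.

The experiment you most need is a THFA titration at 2, 5 and 10 mM in each organ. Use 2 mM ADP and exactly 5 mM proline throughout, since extra proline competes the inhibitor away. Skip glutamate and malate, which hide the response, and succinate, which interacts synergistically with it.

Then measure the enzyme itself, with no inhibitor and with matched concentrations of the two compounds:

1. Put 0.25 mg mitochondria in 50 mM phosphate (pH 7.4) containing 10 µg alamethicin, 1 µM cytochrome c and 10 mM proline.
2. Leave for 30 minutes at 25 °C.
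3. Mix in half a volume of 10% trichloroacetic acid, then a tenth volume of freshly made 0.1 M 2-aminobenzaldehyde in 40% ethanol.
4. Let the color develop for 30 minutes and read against a no-proline blank. Millimolar product is A440 / (2.58 × path length in cm).

Finally, follow membrane potential. Proline should still polarize the mitochondria with rotenone and atpenin A5 present, but not with myxothiazol. If that holds and THFA inhibits, write that kidney respiration is proline dehydrogenase-dependent but insensitive to S-5-oxo under your conditions.

Avoid claiming a mechanism. S-5-oxo is also weak after permeabilization, so poor uptake is unlikely to be the whole story. The evidence is from one lab and the enzyme comparison used unequal doses, which makes your matched comparison worth doing.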